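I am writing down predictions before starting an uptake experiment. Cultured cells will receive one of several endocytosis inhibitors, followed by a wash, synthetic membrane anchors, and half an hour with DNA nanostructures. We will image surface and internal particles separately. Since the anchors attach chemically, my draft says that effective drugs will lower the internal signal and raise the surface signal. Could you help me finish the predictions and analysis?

Your drugs reach the cells before the anchors and particles do, so they can change how much attaches. Chemical anchoring does not rule this out, and neither does the wash. Predict that both signals will be below vehicle, leaving the size of the surface drop open. With free particles in the medium, there is no fixed total that forces one signal up when the other goes down.

Choose doses that leave cells healthy, keep buffers identical, and check anchor loading with a fluorescent complementary strand. After subtracting background, express each signal per cell as a fraction of its own vehicle control. A much smaller internal fraction suggests impaired entry, whereas similar fractions could mean that fewer particles attached.

Uptake does not scale directly with binding, so also titrate particles on vehicle cells and see whether drugged cells internalise less at matching surface signal. Confirm any pathway with another anchor chemistry, unanchored particles and binding at 4 °C.

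This prediction has been examined in few settings, so test it with a small surface-staining pilot.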